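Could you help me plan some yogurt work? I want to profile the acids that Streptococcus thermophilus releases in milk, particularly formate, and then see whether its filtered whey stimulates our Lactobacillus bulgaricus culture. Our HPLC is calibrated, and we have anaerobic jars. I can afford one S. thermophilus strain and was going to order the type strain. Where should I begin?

Begin by checking that your exact strain can make formate. Type status cannot guarantee this. The Gardnerella vaginalis type strain, ATCC 14018, has a prematurely terminated pyruvate formate-lyase gene and makes no detectable formate, although UPII 315-A and other Gardnerella secrete it and another anaerobe consumes it.

Before ordering, align your candidates' genes for that enzyme and its activator against other S. thermophilus genomes, rejecting stops, frameshifts and truncations. Favor documented producers. On arrival, assay three anaerobic milk cultures, subtracting uninoculated milk. Make your whey only once secretion is confirmed.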